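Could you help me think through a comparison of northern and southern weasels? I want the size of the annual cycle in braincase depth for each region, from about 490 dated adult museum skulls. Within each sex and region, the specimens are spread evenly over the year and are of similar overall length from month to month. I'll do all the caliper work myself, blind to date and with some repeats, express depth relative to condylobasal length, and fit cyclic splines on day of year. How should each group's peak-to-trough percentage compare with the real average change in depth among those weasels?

A spline through dated skulls estimates the population's average shape on each day of the year, with each animal contributing one point. Dividing depth by condylobasal length removes much of the variation in body size, and a percentage change in that ratio equals the percentage change in depth as long as average length holds steady.

The denominator could mislead you if, for example, winter skulls were systematically longer, because that would look like winter flattening. To manufacture a 5% cycle, though, length would have to swing by about 5%, or roughly 2 mm on a 40 mm skull. Your specimens are of similar length from month to month within each sex and region, so there is little room for that effect.

Each group's peak-to-trough percentage should therefore be close to the real average change in depth. Even coverage of the year supports both the peak and the trough, and blind measurement by one person means caliper error adds scatter without following the seasons. With around 120 skulls per group, and assuming individuals vary by about 4 to 5% in relative depth, I would expect a standard error of very roughly one to two percentage points on each amplitude. Smoothing may round off a sharp peak slightly.

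Report each amplitude with a bootstrap interval, using the same baseline throughout, such as the annual mean, and compare north with south directly within each sex.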